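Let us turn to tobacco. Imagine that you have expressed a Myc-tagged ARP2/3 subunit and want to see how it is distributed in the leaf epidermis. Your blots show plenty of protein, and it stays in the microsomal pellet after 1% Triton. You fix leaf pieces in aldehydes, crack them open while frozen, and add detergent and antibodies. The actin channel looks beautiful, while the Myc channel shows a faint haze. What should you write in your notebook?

Writing "scarce in the epidermis" could mistake washout for biology. Detergent can strip ARP2/3 from aldehyde-fixed cells, whatever happened in your pellet. So tether it first with the crosslinker MBS. Give it 20 minutes in fresh 400 µM MBS, then an hour in 200 µM MBS with 2% formaldehyde and 0.5% glutaraldehyde, both in PIPES-based buffer containing 0.05% Triton. Now you can shatter and permeabilize with 0.1% Triton. Do not count on saponin to replace that tether. Support for this remedy is limited, so stain your tobacco with and without MBS at identical settings.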